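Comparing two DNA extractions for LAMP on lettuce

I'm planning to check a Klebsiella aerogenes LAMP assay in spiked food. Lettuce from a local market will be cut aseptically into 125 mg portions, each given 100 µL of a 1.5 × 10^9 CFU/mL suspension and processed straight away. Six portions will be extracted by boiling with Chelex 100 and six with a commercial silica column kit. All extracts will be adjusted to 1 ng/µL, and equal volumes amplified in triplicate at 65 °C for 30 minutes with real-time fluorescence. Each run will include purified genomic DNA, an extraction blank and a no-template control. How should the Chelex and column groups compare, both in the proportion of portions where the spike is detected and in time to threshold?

The spike is very heavy. Each portion receives 1.5 × 10^8 CFU, or about 10^9 CFU per gram, carrying roughly 0.8 µg of bacterial DNA. Even if lettuce contributed 90 to 99% of the recovered DNA, each nanogram would still contain roughly 2,000 to 20,000 bacterial genomes, comfortably above the tens to hundreds that a working LAMP assay typically needs.

Chelex leaves more plant material in the extract than a column does, which could inhibit amplification or inflate an absorbance reading so that you load less DNA than intended. To cost you a detection, though, it would have to remove most of that margin or nearly stop the reaction. Dilution to 1 ng/µL also dilutes the inhibitors, and LAMP tolerates crude extracts fairly well. Even a severalfold shortfall in template would usually add only a minute or two. Adjusting the concentrations also removes most of any difference in total yield.

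You should therefore detect the spike in **all six Chelex portions and all six column portions, with similar times to threshold**. As a rough estimate, these will be 10 to 20 minutes depending on the primers, with Chelex possibly slightly later. The purified DNA should amplify, and the extraction blank and no-template control should stay negative over the 30 minutes. Average the triplicates and compare times using the six portions per method as your replicates.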